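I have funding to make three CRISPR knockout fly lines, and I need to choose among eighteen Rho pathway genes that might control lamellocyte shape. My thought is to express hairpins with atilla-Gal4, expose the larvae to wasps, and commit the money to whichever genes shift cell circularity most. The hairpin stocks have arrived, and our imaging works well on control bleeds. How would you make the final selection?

Base your selection on crosses to Tep4-Gal4 (Bloomington 76750). Despite its progenitor reputation, it is active in lamellocytes and outshines atilla-Gal4, whose late, weaker expression could hide your best candidates. Use two hairpins per gene against a luciferase control. Validate with frl, Rac2 or Cdc42 RNAi, which produces stellate cells, since WAVE or Arp2/3 knockdown will look normal. The driver comparison rests on reporters, so where possible stain for each target before rejecting it, expecting loss in lamellocytes and retention in nearby plasmatocytes. Fund the strongest genes whose hairpins agree.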